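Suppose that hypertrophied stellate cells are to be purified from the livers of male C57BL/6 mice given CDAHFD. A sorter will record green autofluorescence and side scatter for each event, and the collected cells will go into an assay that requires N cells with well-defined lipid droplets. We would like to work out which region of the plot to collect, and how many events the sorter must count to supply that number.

Begin with what reaches the tube. Of E counted events, a fraction r arrive as cells. Of these, a fraction f are intact, while the others are opaque and lack discrete droplets. Thus N = E × r × f, and E = N/(r × f).

Both forms fluoresce bright green, so fluorescence purity cannot supply f. It must come from microscopy.

Now let f depend on side scatter. If greater granularity meant better droplet-rich cells, f would peak at the top. In fact, on an Astrios with a 100 µm nozzle at 25 psi, it is roughly 1/4 in the high band and 1/2 in the medium band. Cell damage is the likely explanation, but the arithmetic does not depend on it.

If a share w of the pooled cells comes from the high band, f ≈ w/4 + (1 − w)/2 = 1/2 − w/4. Capping scatter sets w to zero and maximizes f, at the cost of that band's intact cells. With r = 0.6, E is then a little over 3N.

Because f varies greatly between preparations, measure r and f in a pilot sort of each band. Apply the cap when the medium band's f is clearly higher, and otherwise collect every bright event.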